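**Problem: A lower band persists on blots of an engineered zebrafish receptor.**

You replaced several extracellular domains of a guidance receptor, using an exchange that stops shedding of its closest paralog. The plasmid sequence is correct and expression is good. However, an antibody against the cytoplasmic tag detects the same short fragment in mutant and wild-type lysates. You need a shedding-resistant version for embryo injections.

Most people would try a larger swap, but that risks removing partner contacts while still missing the cut. Designs need not transfer between paralogs: the Frazzled swap protecting fly Robo1 leaves Robo3 cleavable in culture and disrupts binding to its surface-promoting partner, RPTP69d.

Instead, identify your fragment's new terminus by mass spectrometry and make small changes around it. At matched expression, require lower fragment/(fragment + full-length) and less ectodomain in the medium. Inject only variants that also retain ligand binding, partner binding, and normal surface regulation, then recheck cleavage in embryos.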